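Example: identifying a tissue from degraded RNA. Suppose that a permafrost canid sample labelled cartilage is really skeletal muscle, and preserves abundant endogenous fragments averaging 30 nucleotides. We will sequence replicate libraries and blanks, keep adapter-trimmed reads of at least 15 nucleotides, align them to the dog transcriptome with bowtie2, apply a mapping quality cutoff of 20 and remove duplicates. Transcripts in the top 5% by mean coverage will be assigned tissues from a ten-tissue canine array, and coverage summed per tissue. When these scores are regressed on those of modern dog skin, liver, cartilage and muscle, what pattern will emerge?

Consider what a transcript in this muscle has been through. After death, the fibre runs out of oxygen and ATP, transcription soon stops, and nucleases cut the RNA until freezing slows them. Some stress transcripts may rise briefly, and some messages will decay faster than others, but the fibre cannot adopt another tissue's programme. To lose its identity, it would have to lose its very abundant myosin, actin, troponin and creatine kinase messages selectively, by orders of magnitude. With abundant endogenous fragments surviving, that is unlikely.

At alignment, a 15-nucleotide fragment could land on the wrong transcript, and microbial fragments that short can match by chance. Your fragments average 30 nucleotides, however, which is usually enough to identify a gene or its close family. Chance matches would have to outweigh the real coverage and converge on another tissue's markers, whereas they should mostly scatter. Repeating the analysis with a 25-nucleotide minimum should leave the result intact.

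The filters will also flatten the signal. The quality cutoff discards reads shared by isoforms or paralogues, and duplicate removal caps coverage of the most abundant transcripts. This could noticeably reduce the muscle score, but many different muscle genes contribute to the top 5%, and summing by tissue makes the result tolerant of losing some of them.

I would expect the scores to peak in the array's skeletal muscle category, with some spillover into heart if it is represented. The regression against modern muscle should be clearly positive and the strongest of the four, while those against cartilage, skin and liver should be weak or absent, apart from some shared housekeeping signal. Replicate libraries should agree, and blanks should show no coherent profile. With only ten scores, the fit will rest largely on the muscle point, but it should correctly identify the sample as muscle despite its label.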